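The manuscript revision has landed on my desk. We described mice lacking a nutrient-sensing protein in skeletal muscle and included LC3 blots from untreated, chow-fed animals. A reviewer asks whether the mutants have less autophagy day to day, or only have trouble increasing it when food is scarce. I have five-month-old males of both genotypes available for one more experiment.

These are two questions, and our static LC3-II levels answer neither, since they blend synthesis with breakdown. Both need a comparison of colchicine with vehicle.

For everyday turnover, fed animals should do. Colchicine normally lifts their muscle LC3-II enough to expose genotype effects. That finding has not held in all hands, so my first job is a fed wild-type pilot: 0.4 mg/kg intraperitoneally at hours 0 and 24, then tibialis anterior collection at hour 48. Its scatter will determine my numbers. A disappointing response would not justify 0.6 mg/kg, which risks deaths.

The scarcity question requires groups fasted during treatment whatever that pilot shows. A 48-hour fast can cost roughly 20% of body weight, so I need specific approval, free water, frequent checks and the shortest fast that demonstrably gives accumulation.

That makes eight groups. I will blot genotypes together, normalize to a loading control, subtract vehicle means from colchicine means, and test the genotype-by-colchicine interaction separately for each diet. If only fasted wild types respond, I will tell the reviewer that the basal question remains open.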